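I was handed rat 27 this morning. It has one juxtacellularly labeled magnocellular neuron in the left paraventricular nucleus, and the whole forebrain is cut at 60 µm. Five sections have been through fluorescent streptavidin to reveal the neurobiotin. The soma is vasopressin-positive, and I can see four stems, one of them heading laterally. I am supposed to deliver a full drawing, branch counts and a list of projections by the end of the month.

Ordinarily I would call the lateral stem the axon and the other three dendrites. But this cell type can have up to four axon-like processes, so I could lose most of the origins and count their branches as dendritic. That picture rests on little material, with no initial segments confirmed. I will have to see what this cell does.

Fluorescence comes first, so I need my vasopressin images and vGluT2 staining of candidate axons. Streptavidin is occupying the tracer in those five sections, which means overnight biotinylated peroxidase alone at 1:100, an hour of complete avidin-biotin complex, and then diaminobenzidine. I will keep handling uniform so shrinkage does not spoil alignment.

The real work is an inventory at 100× of everything leaving the soma and proximal dendrites, adjacent sections included. Nothing gets a name until I reach its end. I will photograph origins through focus in case a contacting neuron took up tracer, and disregard endogenous biotin dots that never form tubes.

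Beaded fibers curving past the fornix toward the median eminence are main axons, and I may have two. Their branches are collaterals, however close to the soma. Independent fibers earn "axon-like" through vGluT2, long travel at constant caliber, or extensive thin beaded branching. Short beaded sprigs on dendrites stay unclassified and get their own color.

I will screen every second section outward until label runs out, then fill in, allowing for well over a millimeter. I must check beside the third ventricle toward the suprachiasmatic nucleus, plus the preoptic area, amygdala and lateral habenula. If I lose a fiber at the fornix, stria medullaris or internal capsule, I will search that tract and its targets, drawing any gap as inferred.

My table will give origins and branch points by class, with and without the sprigs, all as minimums because axons fill incompletely.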